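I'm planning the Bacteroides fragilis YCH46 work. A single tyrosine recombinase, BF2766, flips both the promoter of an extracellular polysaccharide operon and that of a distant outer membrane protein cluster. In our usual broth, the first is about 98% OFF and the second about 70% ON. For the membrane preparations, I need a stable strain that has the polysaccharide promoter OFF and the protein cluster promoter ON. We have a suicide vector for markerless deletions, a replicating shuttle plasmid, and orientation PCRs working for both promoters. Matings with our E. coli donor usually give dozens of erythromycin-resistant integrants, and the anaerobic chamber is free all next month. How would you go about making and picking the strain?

Start with what the two percentages tell us. Both promoters are flipping in your broth, so even a colony with the right orientations will drift as it grows. Stability requires removing the recombinase, which should freeze each promoter wherever it stands when the remaining enzyme disappears.

Next, ask how often that would give the combination you want. If the switches are independent, we multiply 0.98 by 0.70 and get about 69%. Sharing an enzyme could make them correlated, but only 2% of cells have the polysaccharide promoter ON. Even if all of those had the protein promoter ON too, 68% would still be right. Correlation therefore cannot spoil the screen.

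Could the construction shift those odds? Plating and selection differ from broth, and descendants of one integrant may share its orientations. However, you usually get dozens of integrants, so you can resolve several separately, and even a sizeable shift would leave plenty of candidates.

You might consider supplying BF2766 on the shuttle plasmid to flip the promoters after deletion, then curing it. That would be useful for a rare combination, but yours is the commonest, so it adds work for little gain. Another recombinase might act weakly on these sites, although nothing you describe suggests that, and it would not justify further deletions.

I would make a markerless deletion of BF2766, leaving neighbouring genes and the inversion sites intact. Resolve several independent integrants, identify erythromycin-sensitive colonies that carry the deletion rather than the restored wild-type gene, and streak about ten to purity. Run both orientation PCRs and freeze a clone showing only polysaccharide OFF and protein cluster ON. I expect roughly two thirds to qualify, and I am quite confident that you will find one within the month. As the one further check, repeat those PCRs after serial passage to preparation scale, confirming that the opposite orientations remain undetectable.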